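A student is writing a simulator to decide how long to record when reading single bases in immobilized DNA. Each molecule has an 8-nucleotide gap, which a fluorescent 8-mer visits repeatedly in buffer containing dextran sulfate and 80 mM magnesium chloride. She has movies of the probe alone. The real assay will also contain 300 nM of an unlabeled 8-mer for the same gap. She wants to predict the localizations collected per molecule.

**1. Most people would keep the probe-only dwell time and simply lower the arrival rate. Why could that mislead?**

A complementary oligo at 100–600 nM can markedly shorten visits already under way, even without a designed toehold. Localizations reflect frequency multiplied by dwell, so the simulator would promise too many and recommend too short a recording.

**2. What should she measure instead?**

She should titrate matched and single-mismatch oligos separately from zero to 600 nM, recording frequency and dwell at each concentration C. Where dwells need two exponentials, the mean is τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁ and a₂ the populations. She can then try fitting 1/τ = 1/τ₀ + kC, where τ₀ is the probe-only dwell, and simulate each oligo with its own k and frequency. The mismatch should suppress binding much less.

**3. When is a fixed dwell acceptable?**

It is acceptable when her measured dwells stay flat. Findings differ between laboratories and the mechanism is unproven, so she must check in her own buffer.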